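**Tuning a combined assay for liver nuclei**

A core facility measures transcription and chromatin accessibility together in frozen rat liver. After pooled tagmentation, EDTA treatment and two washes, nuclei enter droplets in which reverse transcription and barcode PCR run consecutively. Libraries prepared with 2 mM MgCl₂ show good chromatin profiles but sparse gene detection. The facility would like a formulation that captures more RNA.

Most people would simply raise MgCl₂ to 4 mM. RNA recovery improves, but a smaller share of ATAC reads lands in peaks, probably because lingering Tn5 resumes cutting and free adapters prime amplification.

Make the increase, but supplement the mix before forming droplets. Supply 1 µM final of a nonamplifiable decoy duplex to trap Tn5, and 0.5 µM final of a 3′-blocked oligonucleotide that pairs with the adapter. Check both readouts on one divided preparation at equal depth. Expect the in-peak share to return close to its 2 mM level without sacrificing RNA.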